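Two-hybrid screening exists to find binding partners, using a reporter in the yeast nucleus. For proteins moored in a membrane by a terminal helix, removing the mooring seems sensible. Yet real partners can disappear with it, possibly because that region belongs to the binding surface or holds the proteins in position.

Western blots of purified proteins are used to identify an antibody's target. However, a nanobody can ignore histones H2A and H2B in separate lanes and detect them when loaded together, probably because they pair up again on the membrane. Each method misses binding that belongs to a larger structure.

**Worked case**

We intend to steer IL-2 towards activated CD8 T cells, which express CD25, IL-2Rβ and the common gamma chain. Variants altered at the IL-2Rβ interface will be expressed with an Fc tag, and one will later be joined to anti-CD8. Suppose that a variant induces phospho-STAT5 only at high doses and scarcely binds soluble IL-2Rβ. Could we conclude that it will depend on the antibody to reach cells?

Once again a part is being asked to speak for the whole, without the contacts that its neighbours provide. Soluble IL-2Rβ resembles the tailless protein or the solitary histone, and CD25 is the chief missing support. Since CD25 binds a different face of IL-2, the variant may still attach to cells, including regulatory T cells. We would then have overstated its dependence on the antibody.

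In IL-12, a mutant that keeps its cell binding in this way is barely helped by targeting, probably because a second tether is redundant. IL-2 may differ, so this justifies a check and no firm prediction.

Give priority to variants that have lost binding to cells with the complete receptor. Titrate them beside wild type on cells bearing all three chains, without anti-CD8, detecting Fc and subtracting receptor-negative background. Keep weak binders that retain high-dose signalling, then measure rescue directly by comparing targeted and irrelevant-antibody fusions on cells with and without CD8.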